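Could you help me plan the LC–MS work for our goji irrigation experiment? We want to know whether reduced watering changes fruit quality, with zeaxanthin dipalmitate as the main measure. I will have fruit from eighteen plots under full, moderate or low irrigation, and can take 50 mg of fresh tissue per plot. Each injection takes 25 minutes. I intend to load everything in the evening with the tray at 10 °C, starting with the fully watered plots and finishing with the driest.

The change that matters most is to set the autosampler to 20 °C. In goji extracts held at 10 °C, the signal of this ester declines by around a tenth every hour, whereas at 20 °C it is stable. Your driest plots would wait longest and read far too low. You could conclude that withholding water harms quality even if all the fruit were identical.

Chilling seems prudent because heat degrades carotenoids, but the ester also has to stay dissolved, and it probably crystallizes slowly in the cold.

I would organize the work like this:

1. Guard against oxidation during extraction. A workable way is to include butylated hydroxytoluene, which appears to improve stability, at 0.2% w/v in the initial ethanol:hexane and 0.1% in the subsequent hexane.
2. Dry the extracts and keep them at −20 °C for no more than 15 days.
3. On the evening of the run, take up each extract in 300 µL of methyl tert-butyl ether (MTBE) plus 600 µL of ethanol. MTBE gives a much better ester signal, though you should not treat it as permission to chill.
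4. Make a tenfold dilution of each in the same 2:1 ethanol:MTBE, since plentiful carotenoids can saturate the detector. Put both strengths in amber vials.
5. Confirm that the tray has reached 20 °C before loading, and intersperse the irrigation treatments as you would in any comparison.
6. Inject both strengths, and quantify from the one within the linear range, allowing for dilution.

These conditions keep carotenoid signals acceptably stable for about a day, and your 36 injections will take fifteen hours. The ester's signal can still scatter by roughly a fifth between consecutive days, enough to blur a modest watering effect. Book one continuous session and run all eighteen plots in it at 20 °C.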